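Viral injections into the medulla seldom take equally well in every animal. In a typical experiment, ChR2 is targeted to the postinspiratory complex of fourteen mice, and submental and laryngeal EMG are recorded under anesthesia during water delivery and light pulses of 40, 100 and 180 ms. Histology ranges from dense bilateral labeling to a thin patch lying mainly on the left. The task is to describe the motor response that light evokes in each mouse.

Weak expression need not silence the submental muscles. Sparse, lopsided labeling can yield bursts on both channels that merely resemble a swallow. Therefore, measure lag (laryngeal peak time minus submental peak time) and plot burst length against pulse length for each mouse and pattern. A true swallow has a positive lag, as with water, and runs its course regardless of pulse length. Score bursts with a negative lag that remain inside the pulse and grow with it as atypical mixed responses. Calling them swallows overcounts swallowing, and calling them laryngeal activation conceals the abnormality. The link to expression is provisional, so check it against blind cell counts on each side.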